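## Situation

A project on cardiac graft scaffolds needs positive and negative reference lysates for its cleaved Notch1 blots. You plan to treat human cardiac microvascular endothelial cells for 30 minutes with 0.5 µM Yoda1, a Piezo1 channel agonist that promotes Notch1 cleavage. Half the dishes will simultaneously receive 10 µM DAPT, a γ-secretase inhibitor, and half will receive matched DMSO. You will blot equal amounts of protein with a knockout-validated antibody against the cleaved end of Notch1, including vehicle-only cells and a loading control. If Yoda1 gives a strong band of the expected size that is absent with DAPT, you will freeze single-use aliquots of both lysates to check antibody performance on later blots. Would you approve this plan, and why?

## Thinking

The purpose is to obtain one lysate that contains cleaved Notch1 and one that lacks a detectable amount. Yoda1 opens Piezo1, calcium entry promotes shedding of the Notch1 ectodomain, and γ-secretase cuts the remaining membrane stub to expose the end that the antibody recognises. DAPT blocks that final cut.

Simultaneous addition raises the possibility that some cleavage occurs before DAPT reaches its target. However, DAPT enters cells readily, 10 µM is an ample dose, and the Yoda1 response must pass through shedding first. Cleaved Notch1 already present before treatment is another possibility, since endothelial cells signal to their neighbours and 30 minutes may not clear the existing fragment. Either effect would leave a visible band in the DAPT lane. The plan banks the lysates only if that band is absent, so both are already tested on the very material to be stored, and pretreatment need not be required.

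The uncut membrane stub should accumulate under DAPT and will enter the negative lysate. It is close in size to the released fragment and could confuse a blot for total Notch1, but it lacks the free end that this antibody detects. An unrelated band is also unlikely, given the knockout validation, expected size and DAPT sensitivity. A falsely empty lane caused by poor loading would be exposed by the loading control, while the vehicle-only cells show how much signal Yoda1 added.

Any effects of Yoda1 outside Piezo1 would matter for a mechanistic claim, but they do not alter the usefulness of a lysate as an antibody reference. After ordinary lysis and freezing, further cleavage should be negligible, and single-use aliquots avoid damage from repeated thawing. Later blots will therefore receive essentially the same material that passed the first one.

None of these concerns survives as a reason to change the design. The plan can be approved as written with high confidence, because its acceptance criterion directly demonstrates the property that the two references need.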